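An immunologist would naturally assume that mouse B cells can spare serum for a few hours if their stimuli remain. Yet serum also carries glucocorticoid hormones, which support switching to the antibody class IgE. That output falls while another class, IgG1, looks normal. Removing an ingredient withdraws everything it supplied, including contributions that nobody listed.

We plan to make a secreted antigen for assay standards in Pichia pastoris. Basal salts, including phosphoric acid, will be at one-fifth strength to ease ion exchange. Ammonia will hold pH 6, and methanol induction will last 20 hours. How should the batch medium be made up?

Like serum, the acid has a second job: neutralizing it loads the vessel with ammonium. Dilution cuts that reserve from roughly 350 to 70 mM, and a steady pH is no more reassuring than normal IgG1. The damage differs, however. In this medium, sudden proteolysis can destroy all the antigen already made, possibly because starving cells release proteases, and the strain then looks unproductive. Daily checks may come too late, so supplement beforehand.

1. Per liter, combine 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH with glycerol and trace salts.
2. Plan to dilute or diafilter the harvest, since the supplement adds about 12 mS/cm initially.
3. Add 5 to 6 g/L ammonium chloride, and only then adjust the pH with ammonia and inoculate.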